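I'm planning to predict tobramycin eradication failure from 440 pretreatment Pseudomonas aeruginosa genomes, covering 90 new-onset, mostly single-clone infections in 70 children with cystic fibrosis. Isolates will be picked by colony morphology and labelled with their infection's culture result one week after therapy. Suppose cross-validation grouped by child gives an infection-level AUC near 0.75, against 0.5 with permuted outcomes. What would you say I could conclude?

I'd conclude that pretreatment genomes carry moderate predictive information about eradication failure in this cohort. Given one failed and one cleared infection, your model would rank the failure higher about three times in four. Grouping by child prevents it from scoring by recognising the same patient, and the permutations show that the pipeline doesn't produce that performance by itself.

I did wonder about the labels, since one survivor in a mixed infection would get its cleared neighbours marked as failures. But that would need mixed infections to be common, and yours are mostly single-clone. The few mislabelled isolates would tend to blur training and lower performance. Besides, you score whole infections, where the failure label is correct whichever strain survived. So that doesn't change my reading.

Report the AUC with an interval bootstrapped by child, which I'd expect to be roughly 0.1 either way with 90 infections. You have a promising predictor of culture positivity one week after tobramycin, ready for testing in an independent cohort.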